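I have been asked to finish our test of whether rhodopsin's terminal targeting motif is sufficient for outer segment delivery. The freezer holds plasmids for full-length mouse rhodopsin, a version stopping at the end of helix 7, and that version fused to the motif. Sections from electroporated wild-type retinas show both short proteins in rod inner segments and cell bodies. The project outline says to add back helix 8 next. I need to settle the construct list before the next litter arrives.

Before I blame helix 8, I should look at exactly where we cut. Stopping flush with helix 7 drops the flanking lysine, which probably helps hold that end of the helix in place. Without it, the protein could be stuck in the endoplasmic reticulum (ER) however good the motif is. Adding helix 8 along with that lysine would confound the two.

Once the plasmid maps confirm the loss, my priority is a set of four: bare, motif only, lysine only, and lysine plus motif. I expect little from either single addition, because export can require both. If only the last one moves, the junction was probably hiding the motif's activity.

I will also put a neutral residue in place of the lysine, since charge versus spacing is unresolved and anchoring is only inferred from localization. Helix 8, with and without its lipid anchor, gets its own constructs. Everything gets a small amino-terminal epitope, because GFP at the cut might stabilize the protein and obscure the defect.

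My score will be background-subtracted outer segment signal over background-subtracted whole-rod signal, averaged per mouse. I need full-length, untargeted and ER-resident references alongside. In normal rods, roughly half of an untargeted membrane protein reaches the outer segment by default, so partial rescue below that level would support only ER escape.

The ratio cannot tell ER from adjacent plasma membrane. I will therefore blot for endoglycosidase H resistance, using PNGase F to mark the fully deglycosylated band.

Then I will repeat the series in rhodopsin-knockout rods, with all references measured afresh. Shortened constructs may lose more than half their score without native rhodopsin, so wild-type retinas could flatter them.

For now, my entry will read: "Sufficiency is unresolved, and loss of the flanking lysine may explain retention."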